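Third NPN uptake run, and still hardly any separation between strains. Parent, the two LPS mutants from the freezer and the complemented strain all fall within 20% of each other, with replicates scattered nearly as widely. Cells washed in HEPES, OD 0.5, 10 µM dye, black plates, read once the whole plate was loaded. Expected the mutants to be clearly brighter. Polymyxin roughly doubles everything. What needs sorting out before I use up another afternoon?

Sort out timing first. NPN fluorescence changes within minutes, so loading the whole plate can bury differences. A mere doubling with polymyxin also suggests high background or already leaky cells.

- Add dye one column at a time, mixing strains within columns, and read immediately for ten minutes.
- Subtract dye-only and cell-only signals, correcting for buffer, at 350/420 nm.
- Wash mid-log cells gently at room temperature and use promptly, since chilling and standing can permeabilise the parent.
- Compare 5 mM glucose with 5 µM CCCP, because efflux can mask uptake.

Try just the parent and one mutant, with and without polymyxin. If replicates tighten without separation, verify the stocks and compare vancomycin or SDS sensitivity. Some LPS changes barely affect permeability. Deleting a precursor-supply gene such as galU may also leave some LPS complete, so check any such mutant on an LPS gel.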